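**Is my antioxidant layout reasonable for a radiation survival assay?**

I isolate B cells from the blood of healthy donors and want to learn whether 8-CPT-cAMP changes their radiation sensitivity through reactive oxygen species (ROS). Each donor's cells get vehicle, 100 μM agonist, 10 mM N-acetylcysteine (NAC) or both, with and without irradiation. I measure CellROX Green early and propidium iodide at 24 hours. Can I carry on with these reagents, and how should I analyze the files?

**Best answer**

Keep your reagents, and compare every irradiated sample with the same donor's unirradiated sample given the same treatment. Radiation-specific killing is 1 − (irradiated viability / matched unirradiated viability). Matching matters because primary B cells die spontaneously in culture, to an extent that varies among donors.

There is a setting where I would answer differently. In B-cell precursor leukemia cells, NAC plus 8-CPT-cAMP is lethal in its own right, so the extra death can pass for a loss of ROS-dependent protection. Ascorbate is the better choice there. Your cells are normal blood B cells, which do not show that interaction, so you have no reason to switch. Your layout already includes the unirradiated combination, so it needs no extra wells.

For each donor, subtract killing with the agonist from killing without it to see whether there is any protection. Then do the same for the two NAC groups. If NAC reduces both the CellROX signal and the protection, that supports a role for ROS. If the signal drops while protection holds, it argues against one.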